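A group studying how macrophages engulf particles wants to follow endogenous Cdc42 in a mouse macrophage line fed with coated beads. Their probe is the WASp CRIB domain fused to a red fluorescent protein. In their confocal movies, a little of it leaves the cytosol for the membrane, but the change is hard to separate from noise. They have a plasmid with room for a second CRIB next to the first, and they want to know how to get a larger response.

Begin with where the light comes from. Let m be the fraction of probe on the membrane at rest, and let d be the additional fraction recruited by activation. Cytosolic intensity falls from a value proportional to 1 − m to one proportional to 1 − m − d. With background subtracted, this gives:

Depletion (%) = 100 × (1 − after/before) = 100 × d/(1 − m).

The membrane signal rises by a factor of 1 + d/m. Adding a domain is meant to increase d, but if it increases m, it shrinks the pool available to move and can reduce membrane contrast. Moreover, m includes probe held by anything, whether or not that is Cdc42.

Two adjacent WASp CRIBs do raise m. They occupy the plasma membrane of unstimulated HeLa cells even with a weak promoter. Amplified phosphoinositide binding is a plausible but untested cause, and the evidence is qualitative and limited to one construct, so macrophages need their own check. The procedure follows from seeking a large d with a small m.

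1. Build a single-domain fusion, a CRIB–fluorescent protein–CRIB sandwich and dimericTomato–CRIB. The last two add avidity while partly avoiding prelocalization.
2. Image resting cells alongside free fluorescent protein, and reject designs with strong rims.
3. Recruit the ITSN1 catalytic region to the membrane with rapamycin and record for about five minutes. Keep expression low, because surplus probe reduces d.
4. Calculate depletion. As a rough guide, expect 15% for one domain, 20% for the sandwich and 30% for the dimer.
5. Verify a rising membrane-to-cytosol ratio, using a membrane marker to exclude shape changes.
6. Substitute Rac and Rho activators, then test binding to constitutively active GTPases anchored in the nucleus, or on mitochondria if the probe stays outside the nucleus.

The dimer is the first choice, although it can bind overexpressed active Rac1. If excluding Rac is crucial, try an N-WASP CRIB sandwich. Neither can be assumed to distinguish Cdc42's closest relatives.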